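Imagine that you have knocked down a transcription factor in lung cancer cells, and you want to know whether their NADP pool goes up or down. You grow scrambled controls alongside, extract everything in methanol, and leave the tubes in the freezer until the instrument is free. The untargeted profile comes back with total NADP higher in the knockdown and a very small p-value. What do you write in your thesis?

For now, you write "provisional." These molecules decompose and interconvert in ordinary extracts, and your knockdown may have changed the chemistry inside the tube. If the controls lose more signal, a real fall can look like a rise. Your p-value cannot detect that. We don't know how often it happens, so you check your own cells.

Start with the metabolic neighbors. If precursors and products of NADP-dependent reactions fell, be suspicious. Even if they rose, grow five new wells per group, because the old tubes cannot tell you what has vanished.

Now comes the part that matters most. Take off the medium and instantly add cold 40:40:20 acetonitrile, methanol and water with 0.1 molar formic acid. Give it three minutes on ice to stop the enzymes. Before the acid ruins your NADPH, neutralize with nine microliters of 15% ammonium bicarbonate per hundred. Spin cold and run targeted LC-MS today against fresh standards for both forms. Confirm with separate spikes that both groups give similar recovery and little interconversion. Then sum the moles, divide by protein from parallel wells, and write down that direction.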